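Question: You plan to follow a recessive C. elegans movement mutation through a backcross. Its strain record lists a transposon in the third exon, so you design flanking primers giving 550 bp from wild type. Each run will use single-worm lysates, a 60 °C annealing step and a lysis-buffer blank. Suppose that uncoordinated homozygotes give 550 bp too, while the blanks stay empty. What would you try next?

Model answer: Contaminated reagents are the obvious suspect, but empty blanks argue against them.

The assay assumes that an inherited record describes the DNA in hand. A correct phenotype cannot guarantee that, and where record and stock disagree, mutant chromosomes may be indistinguishable from normal ones at the tested site. Here, true carriers would be discarded as wild type.

This remains a suspicion in the worm, but Drosophila ebony provides a precedent. The e^1 allele can amplify at wild-type size across its annotated exon 2 insertion, whereas e^11 offers a confirmed deletion of about 500 bp. The e^1 discrepancy is unexplained and findings are mixed, so stocks must be checked individually.

I would sequence the product from homozygotes to see whether the site is intact. An added transposon primer would not help, as homozygotes would keep the 550 bp band. I would move to a verified deletion allele or a tightly linked polymorphism, and test it on all three known genotypes before backcrossing.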